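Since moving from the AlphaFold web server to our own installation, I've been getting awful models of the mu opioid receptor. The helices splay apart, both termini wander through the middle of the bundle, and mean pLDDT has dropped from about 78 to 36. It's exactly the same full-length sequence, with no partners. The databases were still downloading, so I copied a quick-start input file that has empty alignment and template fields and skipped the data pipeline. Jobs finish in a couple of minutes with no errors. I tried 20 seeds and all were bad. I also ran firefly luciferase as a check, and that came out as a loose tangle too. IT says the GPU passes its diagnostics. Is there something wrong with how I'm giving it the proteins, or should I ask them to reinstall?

The empty alignment fields are almost certainly the problem, so don't ask for a reinstall. They tell AlphaFold to predict from a single sequence, whereas the web server builds a multiple sequence alignment (MSA) and finds templates for you. Without that evolutionary information, most natural proteins fold badly, which explains luciferase too. It's a valid way to run the program, so you get no errors, and more seeds won't rescue it.

You can confirm this today without the databases. Download your earlier server job and find the receptor's unpaired MSA in the results, or generate an A3M file with the ColabFold MMseqs2 service. Assuming you're running AlphaFold 3, remove the empty unpairedMsa field and set unpairedMsaPath to that file. Keep pairedMsa as an empty string and templates as an empty list, and continue skipping the data pipeline. The first sequence in the alignment must match your input exactly, and the path must be visible inside the container if you use one. One seed is enough. You should get a proper seven-helix bundle with mean pLDDT back in the 70s or thereabouts. The termini will still have low confidence, which is normal for this receptor.

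Once the databases have finished downloading and unpacking, delete the MSA and template fields entirely and turn the data pipeline back on. An omitted field triggers a search, while an empty one means "use nothing," so the quick-start file would keep giving bad models even with the databases installed. Expect the search to take tens of minutes or longer, depending on your disks and CPUs. Save the resulting file ending in _data.json, because it contains the alignments and templates and lets you run more seeds without searching again.

If the model is still poor, check that the job really read an alignment with hundreds or thousands of sequences. Only then ask IT to check the weights and GPU compatibility, since older cards such as the V100 need a documented workaround even when they pass diagnostics.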